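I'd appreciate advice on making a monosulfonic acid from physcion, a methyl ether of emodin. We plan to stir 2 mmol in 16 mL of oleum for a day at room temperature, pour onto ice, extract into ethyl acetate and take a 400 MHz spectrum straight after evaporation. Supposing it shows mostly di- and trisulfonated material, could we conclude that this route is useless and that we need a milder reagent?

You would be judging a mixture from one moment in its life, while it still contains things that can react. Such mixtures keep exchanging their early components for later ones, so the answer depends on when you look. Certain metabolites excreted by beetles illustrate this: an amino compound present in fresh extract turns into a hydroxy compound simply during purification.

Your early components would be the polysulfonic acids, accompanied by residual acid and water. Since sulfonation is reversible, the later one could be exactly what you want. An immediate spectrum might understate your eventual yield and make you abandon a good route.

With emodin itself, all the di- and trisulfonated material becomes one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature, probably by acid-catalysed hydrolysis. The evidence covers only that substrate, so for physcion this is a suspicion to test.

Keep your first spectrum as a baseline, then stir the whole crude in those solvents without neutralising it. At one and three hours, examine both layers and any solid with an internal standard. If physcion follows emodin, the monosulfonic acid should grow as the others fade, while returning parent arene would warn of overshooting. Let that time course decide when to purify, and change reagent only if the mixture fails to converge.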